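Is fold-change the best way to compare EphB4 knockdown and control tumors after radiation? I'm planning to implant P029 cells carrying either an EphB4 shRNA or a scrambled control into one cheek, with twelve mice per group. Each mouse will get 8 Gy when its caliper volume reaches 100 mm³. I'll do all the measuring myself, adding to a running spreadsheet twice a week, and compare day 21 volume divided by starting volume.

Your denominator is the weak point. With irradiated P029 cheek tumors and one measurer who sees past values, 100 mm³ by caliper is often almost no tumor by CT. Expect calipers to capture only about 60% of a CT volume change, too. Your knockdown and control tumors could therefore look matched while starting at different sizes.

It isn't known how well this carries between labs, so test your own readings. Mix vehicle-injected mice with mice at enrollment stage. Have someone who knows neither implantation status nor prior numbers measure every cheek twice, reshuffling between rounds and writing zero when nothing is palpable.

If the groups separate both times, blinded readings may do for enrollment, but verify them by imaging before dividing by them. If they overlap, try baselines from cone-beam CT with automated left-right comparison. That gives repeatable volumes, though a better estimate of the knockdown effect is unproven.

If they overlap and you can't scan, try randomizing to irradiation on a fixed day and comparing later absolute volumes, an untested fallback. Report fold-change only with imaging behind the baseline.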